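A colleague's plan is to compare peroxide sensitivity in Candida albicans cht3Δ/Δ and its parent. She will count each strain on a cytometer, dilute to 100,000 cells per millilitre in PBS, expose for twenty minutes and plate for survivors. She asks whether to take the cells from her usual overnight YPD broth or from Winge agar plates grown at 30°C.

Try the plates. This mutant clusters in YPD broth, where event counts understate its cells, but has no evident separation defect on Winge agar at 30°C. Grow both strains for 24 hours, restreak for another 14, then collect, wash and resuspend in PBS without subculturing. Blindly score cells per particle in a few hundred particles each, including broth-grown mutant, which should cluster. If the plate-grown strains match, proceed. Otherwise, multiply counts by each strain's mean cells per particle, and do not treat the inocula as equivalent.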